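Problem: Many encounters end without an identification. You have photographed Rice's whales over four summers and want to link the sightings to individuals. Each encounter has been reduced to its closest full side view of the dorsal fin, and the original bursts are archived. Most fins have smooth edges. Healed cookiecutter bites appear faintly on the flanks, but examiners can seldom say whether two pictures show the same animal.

Likely cause: The clearest scar pictures may still be in the archive. A side view preserves fin shape, but a sunken bite can be more obvious as the whale approaches or leaves, probably because of shading.

Remedy: Reopen the bursts and restore anything with legible fin or body detail, including distant shots and those missing the fin. For each whale in each surfacing, choose the best picture of every body region from each side and angle.

Rate focus 1, 4, or 9 and contrast 1, 3, or 9, from best to worst. Their sum is the body grade: 2–4 is excellent, 5–7 good, 10 fair, and 12 or more poor. Put angle and fin visibility into a separate fin grade, and never reject a scar picture on that grade. Accept a smooth-finned match when two examiners agree on multiple body marks, at least one of them conspicuous.

Check: Evidence for the oblique advantage is only qualitative. Rematch some encounters with and without the angled frames and count the extra confirmed matches.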